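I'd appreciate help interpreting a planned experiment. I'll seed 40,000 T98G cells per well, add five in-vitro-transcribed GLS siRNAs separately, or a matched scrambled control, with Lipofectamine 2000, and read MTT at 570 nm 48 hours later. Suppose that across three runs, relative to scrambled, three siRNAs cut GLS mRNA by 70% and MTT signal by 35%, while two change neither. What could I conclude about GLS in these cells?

If this result proved misleading despite a normal-looking scrambled control, one suspect would be transfection stress. Lipofectamine can be toxic, and in-vitro-transcribed RNA can carry 5′-triphosphates that trigger innate immune responses. The matched control shares both features, however, as do the two ineffective siRNAs. Stress or off-target effects peculiar to a sequence or preparation would escape that control, but they would have to affect exactly the three siRNAs that lower GLS, to a similar degree, while sparing the other three RNAs. That is much less likely than a shared effect of silencing GLS.

The other step these controls cannot see is the conversion of MTT signal into cell number. Glutaminase feeds carbon into the TCA cycle, so its loss could lower dye reduction per cell. Explaining the whole effect would require each cell to lose about a third of its reducing activity while glucose remains available to supply NAD(P)H. A partial contribution is plausible, but it would still be a consequence of GLS knockdown, so it limits the wording without changing the attribution.

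The supported conclusion is that GLS is needed for the full growth or metabolic activity of T98G cells under these conditions: lowering its mRNA by 70% reduces MTT-measured viability by about 35% at 48 hours, very probably on target. This does not mean that 35% of the cells died. Cell counts and a death marker would be needed to make a specific claim about proliferation or survival.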